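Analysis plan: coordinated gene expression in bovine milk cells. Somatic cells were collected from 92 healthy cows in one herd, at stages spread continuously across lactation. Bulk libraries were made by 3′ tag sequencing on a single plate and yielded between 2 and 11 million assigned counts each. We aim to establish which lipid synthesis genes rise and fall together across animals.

Many genes' counts are not proportional to library size, so global scaling can leave or introduce trends that create or hide correlations, even on one plate with clean principal components. After normalization, we will calculate each gene's Spearman correlation with L, the log total of filtered raw counts. If about 95% lie within ±2/√92, or ±0.21, scaling stands. If many more fall outside, in either direction, we will regress each gene's log expression on L and correlate the residuals. Because this can erase biology, we will first check whether L tracks lactation stage.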